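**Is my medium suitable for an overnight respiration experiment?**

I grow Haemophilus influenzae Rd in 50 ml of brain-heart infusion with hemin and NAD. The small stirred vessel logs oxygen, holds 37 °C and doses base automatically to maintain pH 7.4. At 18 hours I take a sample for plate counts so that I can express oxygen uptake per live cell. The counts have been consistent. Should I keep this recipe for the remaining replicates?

Yes, keep it. In ordinary overnight tubes, this organism acidifies its broth, and starting as high as pH 9.0 can improve the next morning's live count severalfold. Your vessel already neutralizes acid as it forms, so the reason for an alkaline start is absent.

Calibrate the probe, leave the setpoint at 7.4, and check the log to confirm that it held. Continue plating promptly at 18 hours, and calculate CFU/ml as colonies × dilution factor ÷ ml plated. Then divide oxygen uptake per milliliter by that figure.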